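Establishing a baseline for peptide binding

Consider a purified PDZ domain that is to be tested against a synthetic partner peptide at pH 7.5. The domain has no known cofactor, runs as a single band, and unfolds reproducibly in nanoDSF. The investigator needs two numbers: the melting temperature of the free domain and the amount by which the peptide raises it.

Purity does not establish that the domain is free. Ordinary proteins can retain stray metal, such as zinc, that raises Tm. How often is uncertain, so test each preparation. Reserve untreated portions, then mix protein, buffer and peptide separately with buffer-equilibrated Chelex resin, about 50 mg/mL for an hour. Remove the resin, match pH and concentration, and melt both sets in triplicate, with and without peptide. A decrease beyond replicate scatter suggests metal, and adding metal back should reverse it. Take the baseline and peptide shift from treated samples, stating the treatment.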